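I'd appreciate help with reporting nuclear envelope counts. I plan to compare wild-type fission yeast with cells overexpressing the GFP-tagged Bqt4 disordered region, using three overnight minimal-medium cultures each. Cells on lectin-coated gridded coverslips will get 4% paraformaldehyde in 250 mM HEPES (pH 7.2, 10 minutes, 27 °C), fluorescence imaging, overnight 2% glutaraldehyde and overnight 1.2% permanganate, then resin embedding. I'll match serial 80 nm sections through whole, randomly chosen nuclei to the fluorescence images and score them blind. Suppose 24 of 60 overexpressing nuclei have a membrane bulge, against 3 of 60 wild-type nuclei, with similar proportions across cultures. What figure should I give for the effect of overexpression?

The counts give bulge frequencies of 40% in overexpressing nuclei and 5% in wild type. Because randomly chosen nuclei are sectioned completely, these are true per-nucleus proportions, with no correction needed for bulges lying outside a single section.

Fixation is the main concern, since aldehydes and permanganate can reshape membranes. Both strains receive the same processing, however, and the wild-type count shows that it produces bulges in at most a small fraction of normal nuclei. To explain the difference, it would have to create them selectively in about a third of overexpressing nuclei. That is unlikely and would itself imply an altered envelope. Matching to fluorescence images taken before glutaraldehyde and embedding offers some check on later distortion, although not on the initial fixation. Some effect on bulge shape remains possible, but is unlikely to overturn the comparison.

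The other limitation is that a fold change rests on only three wild-type events. The eightfold ratio has a rough 95% interval of 2.5 to 25, so the absolute difference is the steadier figure. Agreement across cultures makes pooling reasonable.

Report that overexpression of the GFP-tagged Bqt4 disordered region raised the proportion of fixed nuclei with a membrane bulge from 5% (3/60) to 40% (24/60), an increase of 35 percentage points (approximate 95% interval, 21 to 48), across three cultures per strain. The eightfold increase can be given alongside it.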